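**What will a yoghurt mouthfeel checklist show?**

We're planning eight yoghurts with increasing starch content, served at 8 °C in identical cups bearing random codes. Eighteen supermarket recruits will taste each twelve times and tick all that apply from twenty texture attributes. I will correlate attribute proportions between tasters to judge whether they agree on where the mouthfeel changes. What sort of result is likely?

**Best answer**

Many people would ask whether knowing the recipe could sway the tasters, but your coded cups prevent that.

Look instead at who decides what each answer means. When judges each apply their own definitions, they can divide a series at exactly the same place and still disagree on every tag. A statistic built on matching tags will be low regardless of the shared division.

Your fourth yoghurt could be where "runny" gives way to "creamy" for one recruit, and "light" to "thick" for another. So I suspect you'll see modest correlations, and might mistakenly decide that consumers have no common starch threshold. How much your recruits' wording differs can't be known beforehand.

Attribute correlations can make good agreement about change look poor, and taking away each attribute's average leaves the problem intact, as the rise in "creamy" still isn't paired with the rise in "thick". Give each taster a separate yoghurt-by-attribute table of proportions, and turn it into Euclidean distances between yoghurts. Correlate the 28 unique distances between tasters, leaving out the diagonal zeros, which inflate agreement. Report the mean alongside the attribute correlation, jackknifing tasters for the confidence interval.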